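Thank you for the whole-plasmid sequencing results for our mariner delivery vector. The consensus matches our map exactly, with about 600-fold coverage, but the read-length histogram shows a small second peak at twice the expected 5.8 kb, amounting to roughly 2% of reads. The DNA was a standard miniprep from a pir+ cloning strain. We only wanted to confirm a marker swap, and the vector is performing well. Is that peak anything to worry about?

No, that peak is nothing to worry about. Reads at about 11.6 kb are almost certainly plasmid dimers, two copies of your vector joined head to tail. These arise through recombination or replication in the host, and a few percent is common in minipreps, even from recA strains. Occasionally two molecules are also read as one during sequencing, which is equally harmless.

A dimer contains the same sequence as the monomer, so it agrees with the consensus. It still needs Pir to replicate, so it remains a suicide vector in your recipient, and the transposon ends are unchanged. An unrelated contaminant would be unlikely to land at exactly twice the length. With an exact match at 600-fold coverage, your marker swap is confirmed, and you can keep using this prep without recloning or resequencing.

I would just freeze a glycerol stock of the verified clone and start future cultures from it, since multimers can accumulate with repeated subculturing. If you run the DNA on a gel, a faint, slower band in the uncut lane is expected, and a single-cutter digest will reduce both forms to one 5.8 kb band.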